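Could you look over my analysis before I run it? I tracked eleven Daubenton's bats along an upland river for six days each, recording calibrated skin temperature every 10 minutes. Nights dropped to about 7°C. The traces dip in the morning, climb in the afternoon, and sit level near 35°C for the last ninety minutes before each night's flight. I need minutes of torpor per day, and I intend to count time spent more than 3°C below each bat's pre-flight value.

Anchoring on the pre-flight value is the usual approach, and its weakness is that bats at cool sites can depart with cold skin, which lowers the cutoff and conceals torpor. That would call for each bat's 80th percentile as the anchor, once confirmed to be warm. Your bats level off near 35°C before every flight, so the weakness does not apply.

Keep your plan. A plateau of 35°C gives a cutoff of 32°C. Count a bout whenever at least two successive readings fall below that bat's cutoff, then add up each day's bout minutes.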